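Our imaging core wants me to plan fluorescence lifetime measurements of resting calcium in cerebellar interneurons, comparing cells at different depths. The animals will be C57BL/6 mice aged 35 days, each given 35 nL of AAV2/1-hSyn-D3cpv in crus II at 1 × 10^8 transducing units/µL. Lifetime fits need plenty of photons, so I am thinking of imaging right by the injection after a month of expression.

Changing the detector won't keep my cells alive. They express enough for ordinary imaging by days 3–4 and remain usable to around day 6; then axons bleb and cells die, in numbers still unmeasured. A month is far too long.

Intraperitoneal mannitol (15% D-mannitol in PBS, 30 mL/kg) 15 minutes ahead of the virus, plus a window fitted 24 hours afterward, gives me until about day 12. I'll pilot that, checking photon counts and structure every 2–3 days from day 3, and schedule measurements at least 2–3 days before any blebs.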